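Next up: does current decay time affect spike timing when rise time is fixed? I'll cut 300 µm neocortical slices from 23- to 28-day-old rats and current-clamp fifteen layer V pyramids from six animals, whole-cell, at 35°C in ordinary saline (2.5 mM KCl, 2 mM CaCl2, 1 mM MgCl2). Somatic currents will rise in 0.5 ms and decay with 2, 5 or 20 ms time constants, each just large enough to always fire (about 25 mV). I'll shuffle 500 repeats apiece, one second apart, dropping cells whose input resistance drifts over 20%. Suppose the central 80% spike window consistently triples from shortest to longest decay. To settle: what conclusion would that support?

Spike jitter is roughly the voltage or threshold noise divided by the slope at threshold. A fast-decaying current needs a larger peak, drives the membrane up steeply and leaves only a brief chance to fire. A slow one approaches threshold gently and lingers there, so a wider window makes sense.

Could spontaneous synaptic input distort the comparison? Slices in this saline are fairly quiet, with fluctuations of roughly a few tenths of a millivolt against a 25 mV depolarization. To create a false threefold difference, that background would have to differ systematically between waveforms, and shuffling gives all three the same background within each cell. Occasional large events mostly fall outside the central 80%. The small fluctuations, along with channel noise, simply supply the variability that each waveform converts into jitter, which is the effect being measured.

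A consistent tripling across cells and animals would support the conclusion that, with rise time fixed and amplitude just sufficient for reliable firing, faster-decaying somatic currents produce more precisely timed spikes in these layer V pyramids, with a window about threefold narrower at 2 ms than at 20 ms.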